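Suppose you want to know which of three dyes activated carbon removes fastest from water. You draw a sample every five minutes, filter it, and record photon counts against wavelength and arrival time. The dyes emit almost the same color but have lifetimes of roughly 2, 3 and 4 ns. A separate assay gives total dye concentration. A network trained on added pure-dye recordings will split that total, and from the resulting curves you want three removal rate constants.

Your rate constants inherit whatever is wrong with those fractions. Scale each recording by its overall maximum, and the network can tell the dyes apart by tiny differences in color. Real samples never quite match added references, and it reads the mismatch as composition. A dye still in the flask may be reported as gone, and you will credit the carbon. Your simulated test set will look splendid throughout.

So make the network read the decays. Subtract background, crop at the peak, and divide each reference, measured in the same water, by its concentration. Add the references in all proportions. Next comes the step that matters most: remove a fixed set of dim wavelengths, which would only contribute amplified noise, and divide every surviving decay by its own peak height. Do likewise for your samples.

This default has had little testing, so compare both scalings on prepared mixtures, including some with one dye scarce. Only then multiply fractions by total concentration and, if removal is first order, fit c(t) = c(0)exp(−kt) for each dye.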